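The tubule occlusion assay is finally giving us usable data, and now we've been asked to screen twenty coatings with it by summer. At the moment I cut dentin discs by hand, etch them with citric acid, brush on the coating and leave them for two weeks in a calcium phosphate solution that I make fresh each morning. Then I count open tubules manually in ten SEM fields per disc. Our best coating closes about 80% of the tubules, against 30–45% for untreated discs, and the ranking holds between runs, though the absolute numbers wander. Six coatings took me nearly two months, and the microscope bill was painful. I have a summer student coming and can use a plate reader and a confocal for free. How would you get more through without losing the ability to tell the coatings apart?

I'd screen by dye permeability on the plate reader and keep SEM for the best four or five.

- Have your student batch cut 1 mm discs, clamp them between O-rings, and measure dye passage after etching and again after treatment. Using each disc as its own baseline removes much of the wander.
- Run six discs per coating in overlapping batches, always including untreated discs and your best coating.
- Mix solution daily from separate calcium and phosphate concentrates, checking the pH.
- Validate on your six known coatings first, testing whether one week preserves the ranking.

If the cells leak or the ranking fails, use confocal reflectance imaging with automated counts in Fiji. Challenge finalists with citric acid before SEM, since loose deposits also block tubules.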